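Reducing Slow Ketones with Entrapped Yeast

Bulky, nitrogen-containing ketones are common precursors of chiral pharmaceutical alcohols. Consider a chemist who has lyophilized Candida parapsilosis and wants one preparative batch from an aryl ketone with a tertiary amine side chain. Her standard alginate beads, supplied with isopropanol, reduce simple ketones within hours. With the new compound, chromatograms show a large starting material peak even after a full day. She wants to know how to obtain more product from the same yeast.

The first variable to change is the ion in the gelling bath. Calcium is customary, and zinc is often rejected as toxic, but fresh zinc beads can convert a slow ketone substantially further. In favourable cases they give about half as much product again, although a barely reactive ketone may remain poor. Easy test substrates conceal the difference because both gels reach the same plateau.

The explanation is unsettled. The yeast's carbonyl reductase is a zinc enzyme, and the gels may also differ in permeability. Since that enzyme recycles NADH using isopropanol, the cells may not need to remain viable.

1. Dissolve sodium alginate (0.8 g) in water (40 mL) at 50 °C and allow it to cool.
2. Blend in dried cells (4 g) suspended in water (20 mL), and stir for one hour.
3. Divide the slurry. Form 1.5–2 mm beads by dripping one half into chilled 2% w/v zinc chloride and the other into chilled 2% w/v calcium chloride.
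4. Cure both for 12 hours and give them three washes with 50 mM Tris, pH 7.5.
5. Shake the beads at 0.3 g per mL in 25 mM Tris, pH 7.0, containing 10 mM ketone and 4% v/v isopropanol, at 30 °C. Include free cells at identical biomass and ketone concentration, or the effect of entrapment cannot be judged.
6. Determine conversion after 2, 4, 8 and 24 hours, and establish enantiomeric excess before scaling up.

Zinc is the starting choice for a single run. Calcium is preferable for prolonged recycling, since zinc beads can lose nearly all their activity within about half a dozen uses. This guidance rests on one strain and little replication, which is why the calcium control matters. It should not be assumed for zinc-independent reductases or for regeneration with glucose, which depends more on intact metabolism.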